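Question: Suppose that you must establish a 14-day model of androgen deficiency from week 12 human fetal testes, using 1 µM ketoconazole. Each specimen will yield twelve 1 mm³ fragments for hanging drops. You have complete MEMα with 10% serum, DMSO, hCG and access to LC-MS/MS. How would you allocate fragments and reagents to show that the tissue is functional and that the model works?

Model answer: The two demonstrations pull in opposite directions, as one raises a pathway's output and the other partly restricts it. Combined in one culture, the rise may disguise the restriction.

Thus hCG in every drop could leave ketoconazole without a detectable effect, probably because stimulated Leydig cells overcome the partial inhibition. A workable model would be judged a failure. Laboratories disagree on this, so local confirmation is needed.

Keep hCG out of the common medium. Assign four fragments to vehicle, four to ketoconazole and four to 1 IU/mL hCG alone, all with 0.1% DMSO. Renew the drops every 48 hours and assay each fragment's 14-day pool, which holds enough testosterone without stimulation. Across specimens, a rise with hCG would establish function, while a paired fall of roughly 30–45% with ketoconazole alone would confirm suppression.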